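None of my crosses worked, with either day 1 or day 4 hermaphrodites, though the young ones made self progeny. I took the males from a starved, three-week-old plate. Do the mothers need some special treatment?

No, the males are the likely problem. Old, starved males mate very poorly, and the self progeny show that your young hermaphrodites are fertile.

Chunk the male stock onto fresh food and pick L4 males as it recovers, ideally maintaining it for a generation by crossing before you use it. If males are scarce, heat shock L4 hermaphrodites at 30°C for five to six hours and cross the few males among their offspring to build a stock.

Pick L4 males the day before you need them, then put about ten with three hermaphrodites on a plate with a bacterial spot 5 to 10 mm across, which keeps them together. Leave them for 24 hours at 20°C, then move the mothers to individual plates. Close to half the offspring will be male after a good mating.

Get this working with day 1 animals first, and keep them as a control, because day 4 mothers give small broods even with good males. If young crosses still fail, try fresh N2 males, since some mutant strains mate badly. If only the day 4 broods stay too small, giving mothers one day on 25 µM FUdR from late L4, then drug-free plates, may raise the yield, so try it alongside untreated mothers.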